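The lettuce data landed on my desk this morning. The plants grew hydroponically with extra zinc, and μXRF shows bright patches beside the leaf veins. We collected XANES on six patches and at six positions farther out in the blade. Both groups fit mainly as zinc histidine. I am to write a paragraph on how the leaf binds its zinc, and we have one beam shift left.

The customary argument is that spectra on and off the patches agree, so binding is uniform. Its weakness is that usable spectra come only from places with enough zinc. Our blade positions could simply be lesser patches, while the dilute majority of the leaf holds a different complex. Another six like them would settle nothing.

I will therefore spend the shift on bulk XANES of matched leaves and compare that with the patches. A wide beam on intact leaves suits me best, since fresh grinding can expose zinc to vacuolar acids. Standards and calibration must be identical across the fits.

If the bulk is more malate-like, I expect a taller, narrower white line and an edge up to about 1 eV higher, though citrate or hydrated zinc could look similar. I cannot assume that outcome, because evidence for such reversals is thin and may partly reflect preparation.

My paragraph will rest on the bulk fit. I will extend the histidine assignment to the whole leaf only if that fit supports it.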